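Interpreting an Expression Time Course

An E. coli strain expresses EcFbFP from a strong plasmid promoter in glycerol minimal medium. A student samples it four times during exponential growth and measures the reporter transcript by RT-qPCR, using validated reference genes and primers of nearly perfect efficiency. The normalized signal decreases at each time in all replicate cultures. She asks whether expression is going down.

Dismissing this decrease as a reporter artifact would discard a real result. Strongly expressed EcFbFP can mislead in minimal medium when its fluorescence is the readout, since the protein is degraded and may lack flavin. Here the student measured RNA, so neither process enters the measurement, and a comparison with YFP is unnecessary. The ordinary analysis applies. Subtract the reference Ct from the reporter Ct, subtract the first sample's difference to obtain ΔΔCt, and calculate relative abundance as 2^(−ΔΔCt). She can report that the transcript level falls, along with the variation among replicates.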